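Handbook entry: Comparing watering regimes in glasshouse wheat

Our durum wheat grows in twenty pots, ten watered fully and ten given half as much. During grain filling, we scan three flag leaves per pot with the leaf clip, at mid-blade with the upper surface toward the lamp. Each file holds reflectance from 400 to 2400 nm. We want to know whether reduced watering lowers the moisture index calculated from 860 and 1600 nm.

1. Confirm how the leaves were mounted. A wheat flag leaf's underside tends to reflect more at 860 nm and less at 1600 nm, so it reads wetter. That distorts comparisons when faces are mixed or differ between groups. Here every scan is of the upper surface, so the ordinary analysis applies, with no correction or rescanning.

2. Inspect the spectra and white references. Discard scans with light leaks or incomplete coverage of the aperture, because these do not represent the leaf.

3. Calculate (R860 − R1600)/(R860 + R1600) for each leaf, where R is reflectance at the stated wavelength. Water absorbs at 1600 nm, so less water generally gives a lower value.

4. Average the three leaves in each pot, because the pot is the unit that received the treatment.

5. Compare the two sets of ten pot means with Welch's t-test, and report the difference with its confidence interval to show its size and precision. A lower mean under reduced watering is consistent with less water per unit leaf area.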